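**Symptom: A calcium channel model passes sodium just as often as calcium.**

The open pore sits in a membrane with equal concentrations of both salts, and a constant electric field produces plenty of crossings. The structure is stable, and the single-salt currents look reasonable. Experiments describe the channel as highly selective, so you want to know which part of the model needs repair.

**Likely cause:** The voltage may be too high. A pore that favors calcium by tens to one near 100 mV can lose that preference by 200 mV.

**Fix:** Before changing parameters, calculate the effective voltage, V = fELz, from the charge-scaling factor, input field and box height. Rerun the mixture at about 100 mV or less, collecting events through longer runs and replicates. Compare ratios only at matched V.

**Check:** The threshold rests on few models, so test yours at two voltages. Linear single-salt currents do not establish that selectivity survives.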